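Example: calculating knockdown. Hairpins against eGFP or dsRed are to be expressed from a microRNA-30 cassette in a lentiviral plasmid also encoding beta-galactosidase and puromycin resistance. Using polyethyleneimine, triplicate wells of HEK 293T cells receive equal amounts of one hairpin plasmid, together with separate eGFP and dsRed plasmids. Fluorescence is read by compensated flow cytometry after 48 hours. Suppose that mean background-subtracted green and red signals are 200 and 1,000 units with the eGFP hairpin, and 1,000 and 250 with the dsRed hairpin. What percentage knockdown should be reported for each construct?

I need a reference for each reporter, and the natural one is the well containing the other hairpin. Green is then 200 against 1,000, and red is 250 against 1,000. Each comparison stays within one channel, so differences in fluorophore brightness and detector gain cancel.

Could simply adding a hairpin plasmid lower fluorescence? Polyethyleneimine toxicity, competition for expression machinery and loading of the microRNA pathway could all do so, and would mislead me if my reference were reporters alone. Here, though, both conditions receive the same amount of the same backbone, with the same cassette, beta-galactosidase and puromycin resistance. That shared burden is already in both numerator and denominator.

What wouldn't cancel is a difference between the two constructs, such as one being more toxic or one preparation transfecting worse. But that would lower both colours in the same wells, whereas I see green fall four- to fivefold with one hairpin and red with the other. No general suppression can produce that reversal. A modest imbalance could shift the numbers: if the eGFP hairpin wells expressed 20% less of everything, the corrected knockdowns would be 75% and 80% instead of 80% and 75%. That leaves the conclusion intact, although I wouldn't rank the hairpins on a five-point gap. Direct cross-silencing is also unlikely, because eGFP and dsRed share little nucleotide sequence.

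I would report 80% knockdown for the eGFP hairpin, from 1 − 200/1,000, and 75% for the dsRed hairpin, from 1 − 250/1,000. Each is the reduction in mean reporter fluorescence at 48 hours relative to the non-targeting hairpin. I wouldn't compare green-to-red ratios between the two conditions, because that combines both knockdowns into a misleading 95%.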